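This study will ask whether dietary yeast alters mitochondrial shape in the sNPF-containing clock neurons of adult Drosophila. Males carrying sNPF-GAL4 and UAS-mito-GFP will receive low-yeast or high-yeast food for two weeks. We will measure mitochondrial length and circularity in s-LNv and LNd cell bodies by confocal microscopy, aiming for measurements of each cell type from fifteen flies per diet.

**Basis for sample size.** We will calculate dissections from our own labeling counts. Peptide maps imply roughly four s-LNvs and two LNds per hemisphere, which would make every brain usable. Yet in males of at least one sNPF-GAL4 line, the average is below half a cell of each type per hemisphere, even with a strong reporter and antibody staining. Fifteen brains per diet could therefore leave us well short.

**Pilot.** We will cross our stock to 40xUAS-mCD8::GFP and entrain males to a 12:12 light-dark cycle. About five brains will be fixed at zeitgeber time 20 and stained for GFP, PDF and Timeless. Bright mushroom bodies will serve as the positive control for the cross and GFP stain. We will identify s-LNvs by PDF and size, and LNds by Timeless and position, before viewing GFP. Unless labeling is virtually absent, we will repeat the count with mito-GFP on both diets.

**Number of brains.** For each cell type, the number to dissect per diet will be fifteen divided by the fraction of brains with at least one measurable cell. We will use the larger requirement and update it as brains accumulate, since a small pilot estimates rare labeling poorly.

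**Inclusion.** Every experimental brain will be collected at the same time of night and receive the clock stains. A cell will qualify only through those markers, because the driver also labels many unrelated neurons. Scorers will be blind to diet.

**Analysis.** Shape measurements will be averaged within each fly and cell type, and diets will be compared with the fly as the unit. We will report labeling frequency for each diet. If labeling is sparse, conclusions will be restricted to the labeled cells.

**Decision.** Feeding will begin if the required dissections are manageable. If pilot counts are near zero, we will first put another driver through the same pilot.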